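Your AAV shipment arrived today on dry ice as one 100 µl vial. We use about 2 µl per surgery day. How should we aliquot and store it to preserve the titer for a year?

I'd make about 25 aliquots of 4 µl and store them at -80 °C, where AAV keeps well for over a year. That covers a surgery day plus loading losses, and much smaller volumes lose more to evaporation and tube walls. Put the vial at -80 °C until you're ready.

- Label and prechill sterile, low-protein-binding tubes, ideally 0.5 ml with tight caps.
- Thaw the vial once on ice, flick gently and spin briefly. Avoid vortexing and bubbles.
- Dispense undiluted into the bottom of each tube with low-retention tips, following your biosafety rules.
- Freeze upright on dry ice and store toward the back of the freezer. Avoid -20 °C.
- On surgery day, thaw one tube, spin it down and keep it on ice. Leftovers keep at 4 °C for about a week, so use them on the next surgery day instead of refreezing.

If you expect more than 25 surgery days spaced well apart, 3 µl aliquots will stretch it to about 33. If you operate several days a week, 10 µl weekly aliquots waste less.

Make any dilution on the day, in sterile PBS with 0.001% Pluronic F-68 to limit sticking. Record the lot and titer on the box, and split the tubes between two freezers so one failure can't take the whole year's supply.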